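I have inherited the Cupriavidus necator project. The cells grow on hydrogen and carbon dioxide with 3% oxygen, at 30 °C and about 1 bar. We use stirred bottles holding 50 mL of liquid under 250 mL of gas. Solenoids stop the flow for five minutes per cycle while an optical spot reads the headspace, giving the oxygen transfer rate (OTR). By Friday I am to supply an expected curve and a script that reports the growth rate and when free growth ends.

With so little oxygen in the feed, an OTR curve can be expected to round into its plateau over hours. A script that searches for the corner familiar from air would put the end of free growth far too late.

The likely reason lies in OTR = kLa × (C* − C). The transfer coefficient kLa is set by the bottle and stirring, but saturation C* follows the headspace, which the cells are depleting. So while dissolved oxygen C falls, C* is falling too.

First, I need kLa for these bottles. Multiplying it by C* for the feed gives a ceiling, and I will draw a broad shoulder settling somewhat beneath it.

Second, I will estimate the fractional loss per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Supposing an OTR of 0.005 mol/L/h, and working in litres, hours and bar, that is 0.005 × 0.05 × (5/60) × 25.2 / (0.03 × 0.25), or 7%. In air it would be 1%. I will also plot raw oxygen to catch drift across cycles, since even small dips would not promise a corner.

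Third comes the step that matters most. The script must fit only the straight stretch of ln(OTR) against time. Its slope is the growth rate, and the first sustained departure marks the end of free growth. Shoulder points would drag the slope down.

Fourth, I will run 25, 50 and 100 mL fills. If transfer limits growth, the fullest should slow first and finish lowest. I will also compare hydrogen uptake with its own transfer capacity.

Finally, I will see whether the gas uptake ratios shift at the bend, and whether extra nitrogen source moves it. Rounding alone cannot establish a nutrient shortage.

The evidence behind my expectation is narrow, and oxygen affinity could also soften the curve, so I will promise no exact timings.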